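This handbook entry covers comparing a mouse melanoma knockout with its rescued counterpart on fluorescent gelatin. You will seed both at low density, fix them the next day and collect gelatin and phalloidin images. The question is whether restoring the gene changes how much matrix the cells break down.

1. Count underlying spots per degrading cell and, separately, outside spots per cell-free area, because the distant count can change far more.
2. Image a cell-free coverslip, because some spots are false.

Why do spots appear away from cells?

That is unsettled. In the mouse melanoma line where this is known, most require the protease MT1-MMP. Vesicles may deliver it, but footprints of departed cells are not excluded.

3. Before proposing secretion, track cells on the same gelatin and test conditioned medium for protease, because position cannot establish origin.
4. Report both compartments whenever distant spots exceed the blank.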